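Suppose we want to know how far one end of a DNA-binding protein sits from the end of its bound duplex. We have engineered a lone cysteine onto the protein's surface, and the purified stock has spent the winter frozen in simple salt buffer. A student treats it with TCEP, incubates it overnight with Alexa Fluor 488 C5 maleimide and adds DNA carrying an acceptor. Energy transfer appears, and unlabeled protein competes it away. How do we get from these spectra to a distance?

A distance is useful only if we know the two points it connects, so we must begin with the donor's position. During storage, exposed cysteines can join two protein molecules through a disulfide. Some of these dimers resist TCEP and need about 10 mM DTT. Given all night, the maleimide reacts with lysines and the amino terminus instead. That protein may bind DNA, transfer energy and be competed away, while giving you an average over unknown positions.

First, and most importantly, run untreated and reduced samples on nonreducing SDS-PAGE. Look for a band at twice the monomer mass. Start with 10 mM DTT for 30 minutes at room temperature, and change the concentration or time if that band persists. TCEP resistance is unexplained and rests on little evidence, so include a TCEP lane and believe what you see. Be gentler if your protein has essential native disulfides.

Second, reduce the batch using conditions that gave essentially pure monomer.

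Third, desalt thoroughly, because DTT destroys your maleimide, and proceed before the thiols reoxidize.

Fourth, add a fivefold molar excess of dye for two hours at room temperature near pH 7.4, then remove the free dye. Cysteine-free protein carried alongside should remain almost unlabeled. If your yield disappoints, revisit reduction and desalting. Extra dye or time invites amine labeling.

Fifth, count the dyes. Divide the absorbance at 493 nm by 72,000 M⁻¹ cm⁻¹ and by the path length in centimeters, and compare that with the protein concentration. You want about one each.

Sixth, locate them, which intact mass cannot do. Digest with trypsin and collect tandem mass spectra. Search cysteine, lysine and the amino terminus for +698.099 Da and for the hydrolyzed adduct at +716.110 Da.

When only the cysteine carries dye, measure the transfer again and calculate your distance.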